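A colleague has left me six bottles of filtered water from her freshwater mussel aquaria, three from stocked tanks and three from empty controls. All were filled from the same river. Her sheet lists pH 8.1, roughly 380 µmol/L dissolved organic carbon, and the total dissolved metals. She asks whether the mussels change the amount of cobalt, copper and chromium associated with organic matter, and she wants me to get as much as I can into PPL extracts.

PPL misses most organic ligands at pH 8 because they are charged, and it misses their metals too. If I loaded these bottles as they are, I would spare the complexes from acid only to pour most of them away.

So I need trace-metal-grade HCl in each bottle, down to a measured pH of 2. Some metal will come loose, but catching about four times the organic matter more than compensates. My working expectation is twice as much copper, four times as much cobalt and tens of times as much chromium. Copper and nickel lose that edge in water about half as salty as the sea, which is no concern here.

I'll feed a litre slowly through each conditioned 1 g cartridge, rinse with 0.01 M HCl, dry with nitrogen and collect in at least 5 mL methanol.

I have no direct evidence for aquarium water, so spare water from one tank gets replicate extractions at each pH first. Blanks matter especially for chromium. I'll also tell her that these numbers describe what PPL extracts at pH 2, and that studying intact complexes would need unacidified extracts as well.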